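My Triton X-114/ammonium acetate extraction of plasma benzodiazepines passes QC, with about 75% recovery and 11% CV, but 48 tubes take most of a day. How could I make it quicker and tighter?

The biggest gain in both speed and precision will probably come from simplifying phase removal and handling whole racks at once. A 75% recovery is fine, so I'd keep the surfactant, salt and pH as they are for now and change these, in order:

- Aspirate instead of decanting. Chill the rack on ice for 5 minutes, then remove the aqueous layer with a fine tip on a trapped vacuum line, using a depth stop to leave the same amount each time.
- Add internal standard to the plasma first, if you don't already. Use deuterated analogues for MS, or a benzodiazepine absent from your samples for UV, to correct for losses and phase volume.
- Use a repeating dispenser. Keep the Triton cold and mixed, and dispense the ammonium acetate separately, since salt can make a premix separate.
- Shorten the incubation. Try 10 minutes at 40 to 45 °C in a water bath, which is usually enough for small tubes.
- Spin warm for about 5 minutes. Cooling toward the cloud point lets the phase redissolve. If the rotor holds 24, stagger two sets so that each gets identical timing.
- Drop any drying step if sensitivity allows. Dissolve the phase in 100 to 200 µL of methanol or acetonitrile, shake the whole rack, and spin out the protein before injection.

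Before changing anything, plot your existing QC results against processing order. A trend suggests timing or temperature, while random scatter suggests phase collection. Also inject one extract six times, because if that alone gives more than about 5% CV, extract viscosity or the instrument needs attention first.

If you use around 20% (w/v) ammonium acetate or more, check for a second aqueous layer beneath the surfactant, which aspirating from above would miss. Removing it takes a microsyringe, so if you see one, try 10% salt to avoid that step and recheck recovery.

Then compare six low and six high QCs by each procedure, and partially revalidate before running study samples. Two to three hours per batch and a CV of 5 to 8% are reasonable targets. If it is still too slow and you have LC-MS/MS, precipitation with three volumes of acetonitrile in a 96-well plate takes about an hour.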